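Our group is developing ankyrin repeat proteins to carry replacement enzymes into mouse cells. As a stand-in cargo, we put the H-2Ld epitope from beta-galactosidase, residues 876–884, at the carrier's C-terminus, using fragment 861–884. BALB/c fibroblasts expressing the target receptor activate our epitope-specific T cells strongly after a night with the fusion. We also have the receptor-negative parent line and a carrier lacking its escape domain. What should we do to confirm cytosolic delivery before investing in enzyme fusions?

Your most important job is to remake the reporter with native sequence after residue 884. A fusion ending at the epitope's anchor residue can load MHC-I on the cell surface, so strong activation is possible even if nothing enters. Your controls could reveal that problem, but they would leave it in the assay. A downstream tail blocks surface loading and must be cut away inside the cell.

1. Build 861–897 and 861–900, which have tails of 13 and 16 residues, along with versions having seven and ten. Don't settle for one to six. Such tails can silence real delivery too, probably because the proteasome trims them inefficiently.

2. Leave the 15 upstream residues in place. A bare epitope on a glycine-serine linker may not be presented.

3. Give fibroblasts each fusion at 0.2–1 µM. Hold one set at 4 °C for 3 hours and another at 37 °C for 18 hours, then wash thoroughly and add T cells. Include your current fusion for comparison. Advance the construct with the greatest warm response and no cold response.

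4. Put that fragment on your escape-deficient carrier, and also test the active fusion on the parent line, after confirming that it expresses H-2Ld. Both should give baseline activation.

5. Knock out TAP in the receptor-positive cells. Presentation should drop substantially.

6. Separately inhibit the proteasome, ERAP1 and ER-to-Golgi transport. Each treatment should nearly abolish activation, while cells pulsed with minimal peptide should still stimulate normally. A partial drop points to mixed routes. Measure interferon-gamma, since these drugs can kill targets themselves.

The suggested lengths derive from one HLA-A*02:01 epitope on one antibody platform, and the mechanism is inferred. Let step 3 decide what suits your scaffold and mouse allele, and move on to enzymes once the route checks pass.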